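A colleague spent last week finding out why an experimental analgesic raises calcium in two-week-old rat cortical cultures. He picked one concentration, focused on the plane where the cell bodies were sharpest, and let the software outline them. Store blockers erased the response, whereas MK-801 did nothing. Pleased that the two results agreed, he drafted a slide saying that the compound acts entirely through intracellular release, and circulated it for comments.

The slide goes beyond the evidence. Both inhibitors were judged in the soma, so their agreement says little about the rest of the cell. Somata are rich in stores, and they can give this very pattern while NMDA receptors admit substantial calcium, most likely in dendrites. For now, he should write, "The somatic rise is store-dependent, and NMDA receptor involvement elsewhere is unresolved."

To resolve it, he should expand to vehicle and a concentration series, because an MK-801 effect may reach the soma only at higher doses. Each needs an unblocked condition, 0.5 µM MK-801, store blockade (try 200 µM ryanodine and 2.5 µM bastadin 12), and the combination. A glutamate challenge will establish that the MK-801 works.

The main imaging change is to bring neurites into focus. Using fixed criteria on morphology images, he should define somatic, neurite, and all-cell regions and verify an NMDA response in each. A field average alone would favor the bright somata. After background subtraction, he should compare (F − F₀)/F₀, with F₀ as each region's baseline, at around one minute and five minutes.

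The decisive addition is an uptake assay, since the dendritic location remains an inference. Cultures receive ⁴⁵Ca and the analgesic together for ten minutes, followed by an ice-cold calcium-free wash containing 2 mM EGTA, lysis, and counting. Both kinds of blocker alter basal uptake, so he needs fractional block = 1 − (analgesic with blocker − blocker alone)/(analgesic − vehicle).

Should MK-801 prevent the extra uptake, NMDA receptors are involved, although the analgesic need not bind them. Should that uptake withstand store blockade, it is probably independent of release. The revised slide should show imaging and uptake side by side without converting them into shares of one total.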